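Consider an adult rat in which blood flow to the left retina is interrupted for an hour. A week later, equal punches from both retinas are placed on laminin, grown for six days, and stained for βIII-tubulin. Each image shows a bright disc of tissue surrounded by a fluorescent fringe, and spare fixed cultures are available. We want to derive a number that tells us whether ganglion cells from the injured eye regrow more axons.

The fringe contains axons and migrating Müller cells and astrocytes, some of which express βIII-tubulin. Counting overlapping pixels as axonal gives:

Labeled area = axonal area + tubulin-positive glial area.

Subtracting one eye from the other gives:

Δlabeled area = Δaxonal area + Δtubulin-positive glial area.

Ischemia increases glial migration, so the total can rise even when Δaxonal area is zero. Removing the glial term requires a second label. Therefore, co-stain for the glial marker GFAP and, blind to condition, count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the explant edge.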